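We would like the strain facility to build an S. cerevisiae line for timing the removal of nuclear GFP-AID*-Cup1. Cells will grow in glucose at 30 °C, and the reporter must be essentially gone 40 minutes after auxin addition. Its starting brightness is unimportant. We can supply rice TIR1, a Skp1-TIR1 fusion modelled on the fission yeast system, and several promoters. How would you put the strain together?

One of your parts is a refinement whose reputation was earned in another organism. Such a part comes with a good explanation and a record of success, but neither establishes how it behaves in a different cell. It has to be judged in the intended host, against the property that the experiment needs.

Here the explanation is that tethering TIR1 to Skp1 should help the ubiquitin ligase assemble, and the success belongs to fission yeast. Together they would lead you to pick the fusion for speed. You would then probably reach 40 minutes with reporter still in the nucleus, and might decide that your deadline was impossible.

In S. cerevisiae the fusion is the slower receptor, although nobody knows why. At moderate expression, plain TIR1 clears a nuclear reporter in about 20 minutes, whereas Skp1-TIR1 needs about 120. The fusion's advantage is that it preserves the baseline, which plain TIR1 lowers by roughly 30%, and you can afford that loss.

We would therefore integrate plain TIR1 under a medium-strength promoter, since strong expression encourages degradation without auxin. We would also give you the identical reporter strain with no receptor. Add 1 mM NAA to both in early log phase, image every few minutes, and divide each background-subtracted signal by its starting value to confirm that you meet the deadline.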